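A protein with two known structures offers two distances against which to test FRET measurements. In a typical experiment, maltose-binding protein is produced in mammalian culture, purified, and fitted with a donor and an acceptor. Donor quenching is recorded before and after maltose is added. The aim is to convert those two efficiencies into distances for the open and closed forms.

Calling the first reading open can miss by the whole conformational change. If a fraction f retains host ligand, E(buffer) = fE(closed) + (1 − f)E(open). Maltose therefore changes E by only (1 − f)[E(closed) − E(open)], which vanishes as f approaches one. Washing need not lower f, because maltose's quick release does not govern other ligands. Weaken the pocket with W340A instead. Its 280 µM Kd requires about 10 mM maltose for 97% occupancy. Carryover is inferred from scant evidence, so verify a saturable response of the predicted size before assigning states.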